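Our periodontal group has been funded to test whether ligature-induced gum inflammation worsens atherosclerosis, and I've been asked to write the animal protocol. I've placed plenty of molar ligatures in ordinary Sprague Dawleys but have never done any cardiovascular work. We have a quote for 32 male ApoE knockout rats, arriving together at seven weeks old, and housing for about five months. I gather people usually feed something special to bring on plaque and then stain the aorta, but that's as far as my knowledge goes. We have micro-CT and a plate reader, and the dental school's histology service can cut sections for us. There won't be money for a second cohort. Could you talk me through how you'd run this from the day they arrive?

I'd run two groups of 16, ligature and sham, on a cholate-free Western diet (about 21% fat and 0.2% cholesterol by weight), piloted first because even this may be unsafe. Avoid Paigen "atherogenic" diets with similar fat, 1.25% cholesterol and 0.5% cholate. Knockouts clear lipid poorly, and all could die within two weeks, apparently from pulmonary edema. Tolerance varies between labs, and rats develop plaque slowly, so request the supplier's survival and lesion data before ordering and take older animals if possible.

Acclimatize for one week, take baseline blood, then feed the diet to four rats for four weeks, keeping the rest on chow. Check breathing and activity twice daily, and lipids on day five, then weekly. Withdraw the diet if lipids keep soaring. Euthanize rats with labored breathing and necropsy casualties promptly. Edema or fat emboli mean using chow instead, which still gives mild root lesions.

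At week five, switch the rest if all is well, and keep monitoring, since later deaths remain possible. Randomize cages, balancing cholesterol, weight and pilot rats. Ligate both maxillary second molars with 3-0 or 4-0 silk, checking weekly and replacing losses, with matching anesthesia for shams. Weigh weekly.

At week 20, collect plasma and perfuse with saline, then formalin. Make blinded aortic root lesion area your primary endpoint, using serial 10 µm frozen sections stained with Oil Red O. Confirm that histology can cut these, since paraffin processing removes lipid, and practice orientation on spare hearts.

Add en face aortic staining and confirm alveolar bone loss by micro-CT. Prespecify root CD68 and VCAM-1 staining, so you have a vascular result even if plaques are tiny. These numbers give 80% power for a difference of about one standard deviation.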